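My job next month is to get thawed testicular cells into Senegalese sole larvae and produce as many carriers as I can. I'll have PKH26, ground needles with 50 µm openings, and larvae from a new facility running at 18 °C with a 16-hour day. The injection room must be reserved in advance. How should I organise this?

Reserving a room means choosing a host age, and my instinct is to go as early as possible, ahead of the immune system. Yet a tolerant host isn't necessarily a receptive one. Where the target organ is still forming, it may take in cells only during a particular phase, and that phase will follow development more closely than the calendar.

Whether the sole gonad really works that way is unsettled. What is known is that incorporation is best as metamorphosis starts, at about a quarter of larvae, and that going much earlier or later loses more than half of that. The usual date is day 10 at 22 °C, but our cooler larvae will lag, so copying it could leave me injecting too soon.

I'll aim for the onset of metamorphosis itself. With no facility records, I can estimate 220 / 18, or about day 12. That formula is untested, so I'll reserve days 11 to 14 and stage a sample daily from day 9. When larvae are near 5.2 mm and just starting to transform, I'll inject about 13 nL each. Early eye migration is acceptable, and fully settled fish stay out.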